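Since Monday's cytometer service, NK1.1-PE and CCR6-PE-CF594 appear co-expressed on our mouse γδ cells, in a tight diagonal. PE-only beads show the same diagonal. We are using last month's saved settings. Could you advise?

This is almost certainly undercompensation. PE-only beads cannot co-express anything, so the service has probably changed detector sensitivity or alignment, leaving your saved matrix out of date.

Run the instrument QC, reset voltages so positives are on scale, and record fresh unstained and single-stained controls for the whole panel. Use your actual CCR6 vial, since tandems vary between lots. After recalculating, PE-positive and negative beads should have matching PE-CF594 medians, and your subsets should be largely separate again.

If the diagonal persists or compensation has jumped dramatically, ask the engineer to check for a swapped or misseated filter or dichroic mirror.

Files acquired since Monday can usually be rescued by recompensating with new controls run at the old voltages, so record those before anyone adjusts the optics.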